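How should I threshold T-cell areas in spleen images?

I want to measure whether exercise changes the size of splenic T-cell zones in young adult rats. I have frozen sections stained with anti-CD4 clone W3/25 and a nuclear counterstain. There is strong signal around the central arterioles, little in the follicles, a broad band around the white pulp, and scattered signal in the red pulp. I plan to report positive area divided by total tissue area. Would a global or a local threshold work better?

Either threshold would overestimate the T-cell zones, because that broad outer band is the marginal zone, and its signal comes mainly from B cells. Most marginal zone B cells in the rat bear CD4, which is not true in the mouse. Almost half have about as much as CD4 T cells, so no intensity cutoff will separate them.

Read the periarteriolar signal as mainly T cells, the band as mainly B cells, and the red pulp signal as mainly macrophages and monocytes. The follicles are pale because follicular B cells do not stain.

For your measurement, stain further sections for CD3 or TCRαβ, outline the positive periarteriolar sheaths, and divide their area by total tissue area. Also co-stain CD4 with IgM or HIS57 to confirm the band's identity in your animals, as the evidence covers few strains.

If you later isolate cells from these spleens, avoid clearing T cells with anti-CD4. You should expect it to take much of that band's B-cell population too, leaving the follicular cells behind.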